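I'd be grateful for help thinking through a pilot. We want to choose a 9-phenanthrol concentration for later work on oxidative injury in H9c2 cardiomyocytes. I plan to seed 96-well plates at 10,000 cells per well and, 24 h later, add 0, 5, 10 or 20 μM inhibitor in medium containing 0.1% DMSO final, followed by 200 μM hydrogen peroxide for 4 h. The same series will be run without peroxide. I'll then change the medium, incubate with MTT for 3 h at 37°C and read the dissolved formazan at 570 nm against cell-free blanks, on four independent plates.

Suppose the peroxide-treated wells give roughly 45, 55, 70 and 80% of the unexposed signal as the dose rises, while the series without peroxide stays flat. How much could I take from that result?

One thing to consider is the solvent, since DMSO scavenges hydroxyl radicals and 0.1% is about 14 mM. However, it is the same in every well, including the zero dose. It might soften the injury throughout, but it cannot produce a rise from 45 to 80% that tracks the inhibitor.

The compound could also inflate the MTT signal, through redox chemistry or altered metabolism. That would need to add about 35 percentage points while leaving the unexposed series flat, and to persist after your medium change, which is unlikely. Simple consumption of peroxide is also a poor explanation, with at most 20 μM compound against 200 μM oxidant, although a phenol could have antioxidant effects inside cells.

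You could reasonably conclude that 9-phenanthrol protects H9c2 cells in a concentration-dependent way, as measured by MTT, without evident toxicity over this exposure. At 20 μM it prevents roughly two-thirds of the signal loss (35 of 55 points), so I would take that concentration forward, with 10 μM as an intermediate dose. You have not shown a plateau, so it is the best dose tested and may not be the optimum. Attributing the protection to TRPM4 would need something like knockdown, but choosing your dose does not depend on that.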